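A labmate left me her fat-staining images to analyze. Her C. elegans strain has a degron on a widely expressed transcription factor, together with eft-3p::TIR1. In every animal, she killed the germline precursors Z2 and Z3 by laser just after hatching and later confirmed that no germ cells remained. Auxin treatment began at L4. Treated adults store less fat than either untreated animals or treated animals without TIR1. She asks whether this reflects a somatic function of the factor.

A widely expressed target makes me pause, since in intact worms eft-3p::TIR1 may remove germline protein as well. Not every lab sees that, so with intact animals one should quantify the target in germ cells and test germline and individual somatic drivers separately. These animals had lost their germ cells well before auxin was added, which rules out that explanation. No additional drivers are needed for her question. I will compare staining across the groups as planned and conclude that the somatic factor maintains fat stores in worms lacking a germ line.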